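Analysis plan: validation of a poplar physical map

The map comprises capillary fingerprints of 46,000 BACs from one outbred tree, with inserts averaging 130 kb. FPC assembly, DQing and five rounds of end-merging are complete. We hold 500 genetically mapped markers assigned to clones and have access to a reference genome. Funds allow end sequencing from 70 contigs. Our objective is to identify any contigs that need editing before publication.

Selection will depend chiefly on Q fraction, the number of questionable clones divided by all clones in a final contig. The DQer only tightens cutoffs, so strongly matching false joins from the initial build can remain, still rich in Q clones. Checking weak merges alone would overlook them.

1. We will allocate up to 45 places to the highest fractions above about 20%, excluding tiny contigs with one Q. The rest will cover linkage group conflicts, late merges and random low-Q controls.

2. Clones spaced along each contig will count as anchors if their repeat-masked ends align uniquely, in consistent orientation, within 260 kb.

3. Only anchors will justify splitting. We will require at least two on each of two chromosomes and also examine distant clusters within chromosomes. Single outliers will be removed. Allelic clones sharing an interval will stay.

4. Confirmed chimeras will be rebuilt at 1e-60. Most may hold together and need manual division into pieces that each map to one region.

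Because evidence for this ranking is limited and mixed, we will compare confirmation rates against the controls and revise the threshold accordingly.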